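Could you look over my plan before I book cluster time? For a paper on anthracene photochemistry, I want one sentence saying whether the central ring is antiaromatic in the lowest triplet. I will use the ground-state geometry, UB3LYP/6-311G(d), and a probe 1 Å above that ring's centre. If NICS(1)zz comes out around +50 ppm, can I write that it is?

Your probe sits over the central ring, and that makes this straightforward. In anthracene's vertical triplet, UB3LYP, UHF and full π-space CASSCF all call that ring antiaromatic.

The choice of method decides the label for borderline rings. UB3LYP gives values roughly 10–30 ppm more positive than CASSCF in triplet naphthalene and anthracene, enough to turn anthracene's outer rings from nonaromatic to weakly antiaromatic. A claim about those rings would need a UHF calculation alongside. Your ring remains antiaromatic whether UB3LYP runs too high or CASSCF too low, so you need no second method.

Here is the plan:

1. Run the triplet UB3LYP-GIAO job at the ground-state geometry, with the molecule in the xy plane.
2. Confirm as usual that it has converged to the lowest triplet, with ⟨S²⟩ near 2.
3. Reverse the sign of the probe's zz shielding to get NICS(1)zz, and quote it with the functional and basis.

With a value around +50 ppm, go ahead and write that the central ring is antiaromatic.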